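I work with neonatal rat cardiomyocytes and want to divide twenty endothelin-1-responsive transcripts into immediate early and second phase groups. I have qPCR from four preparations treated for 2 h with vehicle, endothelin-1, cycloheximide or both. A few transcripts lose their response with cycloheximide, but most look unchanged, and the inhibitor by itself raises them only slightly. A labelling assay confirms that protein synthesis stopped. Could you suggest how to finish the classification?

The most useful addition is an earlier harvest. In this system, transcripts that look unaffected at 2 h can be short of roughly a fifth to four fifths of their induction at 1 h. Cycloheximide activates stress kinases and prevents production of feedback repressors, which probably lets RNA accumulate until the gap closes. Your labelling assay and small inhibitor-only effect cannot rule this out, so list the unchanged transcripts as resistant at 2 h with their class unresolved.

1. Treat with endothelin-1 for 0.5, 1, 2 and 4 h to identify each transcript's onset. Do not classify by speed, because second phase RNA can appear within an hour and some immediate early RNA takes two.
2. Collect vehicle (U), endothelin-1 (S), cycloheximide (C) and combined (B) samples at onset and afterwards. This usually means 1 and 2 h, plus 30 minutes for the fastest genes. Add 20 μM cycloheximide 10 minutes before the peptide, and give C the same total exposure.
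3. At every time with significant induction, convert to linear expression and calculate inhibition as 1 − (B − U)/(S − U).
4. Also calculate 1 − (B − C)/(S − U), which assumes that the inhibitor's effect is additive. Mark any transcript whose class depends on the formula.
5. Assign immediate early status when inhibition remains below 20% from onset, including superinduction. Assign probable second phase when early inhibition is 20–80%, however complete the recovery. Assign clear second phase when it exceeds 80% and cycloheximide alone does nothing.
6. Graph the four conditions against time, looking for B to trail S and then join it. Immediate early transcripts often overshoot with cycloheximide by 2 h, so simple equality deserves a second look.

Treat the thresholds as conventions. The recovery pattern is known from grouped transcripts, so let your own curves decide for each gene. Partial inhibition suggests only that the full response needs new protein.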